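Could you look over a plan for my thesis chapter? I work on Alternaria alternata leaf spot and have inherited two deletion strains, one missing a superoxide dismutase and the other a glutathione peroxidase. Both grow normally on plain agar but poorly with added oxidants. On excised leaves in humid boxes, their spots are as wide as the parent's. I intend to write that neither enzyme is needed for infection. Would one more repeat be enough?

Spend that repeat on more hosts. In Botrytis, detached tomato leaves can conceal antioxidant defects visible on other, intact plants. Whether Alternaria behaves similarly needs a pilot. Inoculate all strains together on attached leaves of several susceptible species, keeping your excised leaves for comparison. Divide lesion areas by the parent's mean within each host and run, and test strain × host, accounting for run and plant. Then, if a host with an impaired oxidative burst is available, compare mutant/parent ratios on impaired and normal plants. A higher ratio on impaired plants implicates host oxidants.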